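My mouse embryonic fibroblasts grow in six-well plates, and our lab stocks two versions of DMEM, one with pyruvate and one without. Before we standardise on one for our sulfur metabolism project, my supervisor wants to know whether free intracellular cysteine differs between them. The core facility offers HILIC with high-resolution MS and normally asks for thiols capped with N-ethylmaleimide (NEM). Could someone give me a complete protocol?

Your main samples must be extracted without NEM. Pyruvate stores cysteine in a reversible adduct, 2MTDC, which even gentle capping drains. Cys–NEM thus includes bound cysteine and may miss the difference entirely. Compare 1DC and 3GC instead, the stable products of cysteine reacting with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate inside cells.

1. Seed matching wells for plain extraction, capped extraction and cell volume.
2. Prepare capping solvent from 80% methanol, 0.5 mM NEM and 2 mM ammonium formate, pH 7.
3. For standards, incubate 2.5 mM labelled cysteine with 1 mM of each triose phosphate separately for one hour at 37°C. Stop with ten volumes of capping solvent.
4. Rinse the cells twice with ice-cold saline on ice. Scrape each well into 500 µL of plain 80% methanol, or capping solvent for total available cysteine.
5. Spin at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL of supernatant.
6. Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex and spin again. Set some aside for 2MTDC, because the standards contain NEM, and spike the rest equally.
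7. Run alkaline ZIC-pHILIC, monitoring the conjugates at [M+H]⁺ 194.0482, Cys–NEM at [M+H]⁺ 247.0747 and 2MTDC at [M−H]⁻ 190.0180. Expect 1DC slightly before 3GC. Match retention and fragments to the standards to exclude isomeric carboxyethylcysteine.
8. Divide each conjugate's area by its standard's and express it relative to pyruvate-free medium.

Sequestration appears as lower conjugates with higher 2MTDC and no loss of Cys–NEM. Also measure triose phosphates and spent medium, since reduced precursors or increased export can lower the conjugates.

The pyruvate evidence is indirect and confined to cancer lines with high cystine uptake. Test that your fibroblasts' conjugates increase over 50–800 µM cystine and decrease with 0.5 µM erastin. They accumulate over time, so they give no concentrations and may miss rapid changes.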